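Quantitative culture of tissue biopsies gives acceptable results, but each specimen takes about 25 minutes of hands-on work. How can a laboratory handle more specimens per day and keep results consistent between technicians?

I'd batch specimens through a bead mill homogenizer in sealed, single-use tubes. Manual grinding is usually the slowest and most operator-dependent step, and a mill processes 12 to 24 specimens identically in one run.

Prepare preweighed, reinforced 2 mL tubes containing 1 mL sterile saline and a few 2.8 mm ceramic beads. Add up to about 100 mg of tissue, reweigh, and start with two 20 second cycles at 4 to 5 m/s, with a minute on ice between them. Use the gentlest setting that disperses the tissue, since heat and prolonged beating kill bacteria, particularly Gram-negatives. Open tubes in the safety cabinet.

Next, make tenfold dilutions in a 96-well plate with a multichannel pipette, and spot 10 µL in triplicate on well-dried agar. Keep a 100 µL spread plate of neat homogenate for low counts and mixed growth.

Before switching, compare both methods on 20 to 30 split specimens, aiming for agreement within about 0.5 log. Fix the settings and counting rules in writing, use one spreadsheet for CFU per gram, and have technicians process the same spiked tissue periodically.

Without a mill, a paddle blender suits larger, soft specimens, while disposable grinders suit tiny ones. Time each step for a day before buying anything, because if plating and counting dominate, a spiral plater and colony counter will save more.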